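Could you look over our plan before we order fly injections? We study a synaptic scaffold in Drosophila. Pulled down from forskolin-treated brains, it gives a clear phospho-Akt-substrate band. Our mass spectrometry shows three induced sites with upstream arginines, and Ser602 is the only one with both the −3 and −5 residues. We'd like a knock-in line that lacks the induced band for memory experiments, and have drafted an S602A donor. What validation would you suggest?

Hold the order, because S602A flies will probably still show the band. Your antibody can pick up basic sites that have no arginine at −5, so you have three possible contributors and may need to replace them all.

Choose the allele in S2 cells first. Check your spectra for uncovered regions, then express tagged wild type and the single, double and triple mutants, with and without forskolin. Normalize phospho-signal to the scaffold recovered. Divide each mutant's rise over basal by the wild-type rise to get the fraction retained. You need this measurement because the motifs won't predict it, and the evidence behind my warning is qualitative and not broad.

Base the donor on a combination that leaves only background induction while preserving localization and partner binding. Restore residues one by one if you need to know which are detected.

In brains, repeat the blot and confirm each site with its own mutant-validated phospho-antibody. Test the kinase separately with PKA and Akt inhibition alongside known substrates. With forskolin, PKA is the first suspect.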